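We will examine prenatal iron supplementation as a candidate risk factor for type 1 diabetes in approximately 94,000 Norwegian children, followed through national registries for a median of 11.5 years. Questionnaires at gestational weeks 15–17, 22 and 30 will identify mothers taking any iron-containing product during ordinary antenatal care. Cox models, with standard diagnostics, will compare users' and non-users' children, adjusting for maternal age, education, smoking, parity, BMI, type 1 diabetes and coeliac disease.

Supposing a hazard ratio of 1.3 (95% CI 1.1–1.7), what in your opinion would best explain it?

I would read it as a modest association with supplementation, for which an effect of iron is a reasonable working explanation, though causation remains unproven.

Could the anaemia that prompts some women to take iron explain it instead? It would have to be a strong risk factor. If, for illustration, 20% of users and 5% of non-users were anaemic, anaemia would need to roughly triple childhood diabetes risk to produce 1.3. Mild pregnancy anaemia has no established effect approaching that, and many women take iron routinely or in multivitamins, so this is unlikely.

The estimate is imprecise, and would mean roughly one or two extra cases per thousand exposed children.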